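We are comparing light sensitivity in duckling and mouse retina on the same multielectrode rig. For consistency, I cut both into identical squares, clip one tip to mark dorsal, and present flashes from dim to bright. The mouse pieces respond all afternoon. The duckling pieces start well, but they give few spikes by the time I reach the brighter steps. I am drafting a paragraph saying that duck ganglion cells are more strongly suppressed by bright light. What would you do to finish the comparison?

That paragraph could report dissection injury as a species difference. Your bright flashes always come last, so failing tissue would look suppressed by them. Identical cuts are also not equally harmless. Mouse retina usually copes with a square, whereas chick retina tends to develop spreading depression from its corners, and this travelling depolarisation can quieten the whole preparation. Ducklings plausibly behave likewise, though even in chicks the evidence on shape is informal.

Repeat the duckling recordings with rounded pieces. Use infrared light and oxygenated, high-magnesium Ringer, and watch the dorsal slab closely as it flattens. Take about 2–3 mm from a part that never creased, preferring an undersized piece to one containing a fold. Curve off each corner before lifting it, and replace the clipped tip with a diagram. Once it is in the chamber, remove the pinched margin along a smooth line.

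Then test stability with a fixed, moderate flash for as long as your series lasts. Look for advancing cloudiness and inspect its starting point for damage. Compare the species only once that control holds steady.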